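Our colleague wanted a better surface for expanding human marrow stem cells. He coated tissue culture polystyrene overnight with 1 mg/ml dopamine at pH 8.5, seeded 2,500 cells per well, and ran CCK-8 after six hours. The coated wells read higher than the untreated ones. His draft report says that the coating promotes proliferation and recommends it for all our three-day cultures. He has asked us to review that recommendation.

A viability signal taken a few hours after seeding mostly reflects attachment, while later signals increasingly reflect division. Polydopamine alone can push these in opposite directions. His reading therefore fits better attachment but cannot support a claim about proliferation.

On plastic that already suits these cells, the advantage should last around 12 hours. Over 24–72 hours, the coated wells are likely to drop below the controls, because cells in contact with the film multiply more slowly. Adding free polydopamine to cultures would not reveal this.

He should repeat the experiment with additional plates for 24, 48 and 72 hours, expressing each blank-corrected result relative to untreated wells of the same age. Parallel wells should provide DNA-based cell counts. If total signal is lower but signal divided by count is unchanged, he has fewer, equally active cells. Reduced EdU labeling would confirm slower division, and he should not infer toxicity from absorbance alone.

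The literature is inconsistent on this point, so his own time course should decide. Until then, we should keep using untreated plates.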